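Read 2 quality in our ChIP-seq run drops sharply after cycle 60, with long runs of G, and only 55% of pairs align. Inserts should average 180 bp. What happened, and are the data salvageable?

Most likely read 2 lost signal, and the data are very probably salvageable. Two-colour Illumina instruments call darkness as G, so poor cluster resynthesis or a reagent or fluidics fault produces poly-G tails.

Short inserts or adapter dimers can also do this, but then read 1 should suffer too, with adapter preceding the Gs. Check both reads in FastQC. If you find that pattern, trim adapters and add a 0.8 to 0.9x bead cleanup next time. Otherwise, ask the core for per-cycle intensities and PhiX error rates, and request a rerun if PhiX also failed.

Either way, run fastp with --trim_poly_g and --detect_adapter_for_pe, or cut read 2 to 55 bases, which is plenty for ChIP-seq, then realign. If pairing stays poor, use read 1 alone for all samples. If that also aligns badly, screen unmapped reads for contamination.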